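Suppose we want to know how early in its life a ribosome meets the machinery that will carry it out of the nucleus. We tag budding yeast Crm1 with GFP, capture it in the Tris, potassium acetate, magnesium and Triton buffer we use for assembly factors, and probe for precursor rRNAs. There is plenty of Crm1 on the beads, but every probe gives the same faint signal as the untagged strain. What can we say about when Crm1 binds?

We can say nothing yet. Crm1 exports pre-40S and pre-60S particles, so our positive controls have gone missing. That buffer serves assembly factors well, yet it can lose every pre-ribosome association of Crm1, even nucleolar 35S.

So change the whole recipe. Use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease and RNase inhibitors. Add 500 µl to 15 A260 units of cleared extract in 250 µl, with NP-40 at 0.2% final. Bind to 25 µl of anti-GFP beads for two hours at 4°C, and wash four times in phosphate buffer with 0.2% NP-40. Check the bait on a fifth of the beads, and extract RNA from the rest.

You should now see 35S, 27S and 20S enriched, without adding Ran. We don't know which ingredient matters, so swapping only the detergent may fail. The evidence is limited and qualitative, so split one extract between both buffers and see for yourself.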